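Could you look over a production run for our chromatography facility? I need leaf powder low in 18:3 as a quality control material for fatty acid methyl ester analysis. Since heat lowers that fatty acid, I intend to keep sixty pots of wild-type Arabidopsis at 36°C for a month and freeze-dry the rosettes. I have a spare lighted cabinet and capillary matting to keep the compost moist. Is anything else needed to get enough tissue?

Yes, the cabinet needs to stay at 80% relative humidity or above for the whole month. Arabidopsis can keep making leaves at 36°C in humid air, but in ordinary cabinet air you risk harvesting almost nothing. Wet matting is no substitute, since the likely problem is that small roots cannot keep pace with evaporation.

Put a logger among the pots with the heat running. If it reads low, add a humidifier or vented covers, then recheck the temperature. The threshold is only a working figure, so try a few pots before sowing all sixty.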